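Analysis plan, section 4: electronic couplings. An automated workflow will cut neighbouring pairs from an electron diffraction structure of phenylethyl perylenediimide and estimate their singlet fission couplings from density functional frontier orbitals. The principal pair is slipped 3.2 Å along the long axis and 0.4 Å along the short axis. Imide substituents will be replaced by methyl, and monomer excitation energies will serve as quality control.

Quality control must cover the coupling itself. In nonorthogonal configuration interaction calculations on this compound and packing, methyl replacement removes about 40% of the coupling while leaving excitation energies almost intact. Whether orbital estimates share that loss is unsettled, but if they do, our workflow would approve a low value.

We will therefore first compute the principal pair with methyl and with complete chains, at identical slips and spacing. If the difference exceeds our tolerance, we will try ethyl, then longer groups, and adopt the shortest that matches the complete chains.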